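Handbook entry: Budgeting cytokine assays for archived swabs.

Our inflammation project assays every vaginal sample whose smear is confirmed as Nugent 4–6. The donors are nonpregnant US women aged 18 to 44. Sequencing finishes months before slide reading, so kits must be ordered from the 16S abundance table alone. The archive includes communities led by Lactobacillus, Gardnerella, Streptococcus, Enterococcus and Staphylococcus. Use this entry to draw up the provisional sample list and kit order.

1. Match taxon names to the VALENCIA reference and assign each sample to the centroid with the highest θ = Σpq / (Σp² + Σq² − Σpq), where p and q are sample and centroid proportions. Fixed centroids keep assignments stable as the archive grows.

2. Keep the five IV-C subtypes apart, because pooling them hides their different smear patterns.

3. List IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) as probably 0–3, and thus probably ineligible. This step prevents the main overcount. Adding four points for missing lactobacilli and none for cocci would put them all on the assay list, yet their smears most often score low.

4. Have some slides from each subtype read blind now, recording how many women they represent. Evidence for rare subtypes is limited, and repeat swabs are not independent.

5. Multiply each subtype's sample count by its local fraction scoring 4–6, sum the products, and order with a margin. The likeliest category alone supplies no precise probability.

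6. Finalize eligibility from the slides, because some C2 and C4 samples will qualify.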